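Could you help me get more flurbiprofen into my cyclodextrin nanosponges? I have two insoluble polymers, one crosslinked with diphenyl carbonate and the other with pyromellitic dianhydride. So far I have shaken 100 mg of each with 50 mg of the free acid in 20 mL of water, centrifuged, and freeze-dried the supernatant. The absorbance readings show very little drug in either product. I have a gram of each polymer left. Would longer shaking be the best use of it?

I would spend it on changing the solvent. Most of your flurbiprofen never dissolves, and longer shaking cannot lift that ceiling. Having plenty in solution seems to count for more than water's push into the cavities. Your work-up also loses whatever carrier sediments. Fixing both can bring an order-of-magnitude gain, though that is not established across drugs.

1. Wet a little of each polymer with absolute ethanol. The carbonate is the better prospect, as pyromellitic networks can become unusably sticky.
2. Fully dissolve 200 mg of drug in 20 mL of ethanol, add 100 mg of a compatible polymer, and stir for 48 hours at room temperature, protected from light.
3. Collect the particles on a filter and give them three days at 25 °C to dry. Most of the drug will stay in the filtrate.
4. Repeat with water and 50% ethanol, collecting the same fraction.
5. Sonicate 20 mg of each product for an hour in 10 mL of methanol, stir overnight and assay by UV. Report drug as a percentage of carrier mass.

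Before choosing a winner, check against a physical mixture for crystals and burst release, since extraction counts surface deposits too.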